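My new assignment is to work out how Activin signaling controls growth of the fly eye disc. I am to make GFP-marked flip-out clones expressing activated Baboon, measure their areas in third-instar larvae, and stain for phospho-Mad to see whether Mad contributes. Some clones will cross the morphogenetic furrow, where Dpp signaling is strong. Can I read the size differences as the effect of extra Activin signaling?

I can't until I know what happens to Dpp signaling in those clones. The same transgene flattens the phospho-Mad gradient in the larval wing pouch. If it does so by keeping Punt from BMP receptors, the eye could be vulnerable too, and hunting for bright clones would miss it.

Clones crossing the furrow matter most. I'll divide their phospho-Mad by that of the adjoining furrow, and compare with GFP-only and Thickveins RNAi clones from the same staining session.

Dim clones wouldn't prove that Baboon cannot phosphorylate Mad, since dSmad2 restricts that reaction. So I also need dSmad2 RNAi clones with and without Baboon, followed by the combination plus Thickveins RNAi. Signal that appears only in the combination and survives loss of Thickveins is what I would attribute to Baboon.

For the normal role of Activin signaling in growth, I'll use baboon mutants. The furrow stain comes first, and if the ratio drops, I'll treat the transgene as altering both pathways and measure Thickveins RNAi clone areas alongside it.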